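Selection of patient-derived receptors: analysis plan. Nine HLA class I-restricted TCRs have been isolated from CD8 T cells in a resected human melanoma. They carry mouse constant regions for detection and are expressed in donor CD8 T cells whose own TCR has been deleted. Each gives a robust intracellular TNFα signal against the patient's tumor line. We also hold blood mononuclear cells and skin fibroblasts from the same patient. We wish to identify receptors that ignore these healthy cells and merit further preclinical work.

Rationale. Decisions will rest chiefly on CD107a, with TNFα measured in the same wells. A receptor that drives strong cytokine production against tumor may drive almost none against normal cells while still causing degranulation. The likely explanation is that normal cells offer less antigen and degranulation has the lower threshold. Absence of TNFα will therefore never qualify a receptor by itself.

Sensitivity. Support for this gap comes from a few similar mouse receptors, and its frequency among human TCRs is unknown. We will titrate a known peptide onto normal cells bearing the appropriate HLA, add its matching TCR, and locate the dose at which each marker disappears. A saturating dose would reveal nothing about weak responses.

Acquisition. Candidates and several irrelevant TCRs will be tested in replicate against medium, melanoma, fibroblasts, and both uncultured and cultured blood cells. Targets will be dye-labeled. The donor cells' own CD8 matches HLA, so no added coreceptor is needed. Fluorescent anti-human CD107a will go in as the cells are combined, because the protein reaches the surface only transiently. Brefeldin A and monensin will be added one hour later. After five hours in total, we will stain for viability, CD8, mouse TCRβ and intracellular TNFα, and analyze living, unlabeled CD8 cells bearing the introduced receptor.

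Calculation. Each marker gets its own baseline, defined as the larger of the candidate's value in medium and the irrelevant receptors' value on the same target. A result is positive when it reproducibly lies more than three negative-control standard deviations above that baseline.

Decision. Positivity for either marker on any normal target, including CD107a alone, classifies a receptor as self-reactive. Weak responses will be verified with an HLA class I blocking antibody. A receptor proceeds only if both markers are negative on all normal targets and the tumor and titration controls perform properly. Its status remains provisional, since untested organs may present other peptides. Equally, a positive result demonstrates recognition without proving toxicity in a patient.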